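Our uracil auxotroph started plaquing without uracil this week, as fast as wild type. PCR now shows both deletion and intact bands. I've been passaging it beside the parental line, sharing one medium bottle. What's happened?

Your auxotroph has almost certainly been contaminated with the parental line, probably through the shared bottle. A deletion can't simply revert, and the two bands fit a mixed population. Even a few parental parasites can take over within several passages.

- Discard the culture, the bottle and any other shared reagents or host cells.
- Thaw a vial frozen before you began passaging them together, and grow it with uracil.
- Check that PCR shows only the deletion band, including parental and no-template controls.
- Confirm that a heavy inoculum gives no plaques after 10 to 14 days without uracil, alongside a supplemented flask. Use dialysed serum if you can. This catches contamination too rare for PCR.

If that vial is also mixed, try an earlier one. If none is clean, keep a mixed culture, clone it by limiting dilution in 96-well plates with uracil, and put single-plaque wells through both tests before banking.

Treat experiments and freezes since the last clean check as suspect. If any went into mice, tell the vet today, because the parental strain may be lethal, and warn anyone you have supplied. Handle the mixture as wild type.

From now on, give each line its own labelled bottle, and passage the auxotroph first, with only one line in the hood at a time.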